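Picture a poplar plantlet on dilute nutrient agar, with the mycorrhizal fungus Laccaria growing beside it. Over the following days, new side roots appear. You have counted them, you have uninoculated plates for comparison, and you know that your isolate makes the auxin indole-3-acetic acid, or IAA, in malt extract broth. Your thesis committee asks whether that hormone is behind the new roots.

Most of you would say yes. But what a fungus secretes depends on what it eats. Known Trichoderma producers can stimulate roots on dilute medium without making detectable IAA in it, even with plenty of the precursor tryptophan. For your Laccaria, you have to find out.

So, above all, grow it in the poplar's medium, minus agar, next to the malt broth. Run both with and without 10 mM tryptophan, and include sterile blanks and an IAA spike to check recovery. Acidify the filtrates to pH 3, extract with ethyl acetate in darkness, separate on silica, and stain with van Urk and Salkowski reagents.

Is there a spot level with authentic IAA? Other metabolites can sit there too, so ask three more questions. Is it the same colour? Does tryptophan strengthen it? Does the extract switch on the Arabidopsis auxin reporter DR5::GUS after 24 hours, compared with solvent and IAA controls?

If only the broth passes, tell your committee that the explanation is unsupported, although trace amounts or production triggered by roots remain possible.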